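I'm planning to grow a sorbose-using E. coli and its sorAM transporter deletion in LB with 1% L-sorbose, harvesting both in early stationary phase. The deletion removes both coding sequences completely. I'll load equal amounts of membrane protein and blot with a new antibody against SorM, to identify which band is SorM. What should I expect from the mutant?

A transporter knockout serving as a negative control can be troublesome, because a function may outlive one of its providers when another takes over. Cells lacking sorAM can still grow on sorbose, probably importing it through other phosphotransferase systems. Someone who needed a strain unable to use the sugar would do better to delete the reductase gene sorE and check sugar sensitivity separately.

For that to mislead you, however, the substitute must be able to produce the thing you measure. You are measuring the SorM protein. Your mutant may well consume sorbose, but no other transporter can make it synthesise a protein whose gene is gone.

If the antibody works, expect a band in the parent that is missing from the mutant, and treat bands in the mutant lane as cross-reaction. The sorAM deletion is the right control, so run the blot as planned.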